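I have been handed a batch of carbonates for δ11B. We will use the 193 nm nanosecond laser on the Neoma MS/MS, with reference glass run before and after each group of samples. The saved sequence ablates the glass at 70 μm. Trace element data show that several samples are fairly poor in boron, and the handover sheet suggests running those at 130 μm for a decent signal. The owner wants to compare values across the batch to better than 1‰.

The usual move is to open up the beam on weak samples and leave the glass alone, but bracketing then stops cancelling the laser-induced bias. On this setup, a sample beam wider than the glass beam pushes carbonate δ11B up. Plasma loading and experience with older instruments would have me expecting a fall, so I would even guess the sign wrongly. The pre-cell filter removes scattered calcium and argon background, but leaves this bias.

What matters most is that glass and samples share one diameter.

First, I will choose it on the sample with the least boron. About 40 mV of 11B on 10^11 Ω amplifiers typically gives precision better than 1‰ and takes roughly 10 μg/g boron. I will start within 50–80 μm, at 4.5 J/cm² and 12 Hz.

Second, I will give everything the same fluence, repetition rate and mode, with diameters within 10 μm. If the samples really need 130 μm, so does the glass, and I must recheck accuracy. I will not narrow the beam on fast-ablating material, because equal diameter works better here than equal ablated mass.

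Third, in a session that resolves shifts below 1‰, I will hold the glass beam fixed and measure a homogeneous carbonate in triplicate at smaller, equal and larger diameters. I will plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)². It should be roughly flat below one and climb above it. Repeating this with transects will test for down-hole effects.

Fourth, I will calculate measured minus accepted δ11B for secondary standards covering the batch's textures and B/Ca ratios. Offsets should sit within combined uncertainty, with no trend against signal or B/Ca.

Finally, I will clean the skimmer cone between sessions, since deposits add bias.

Evidence for the rise is narrow, and its slope varies with material and mode, so my plot is no general correction. Another laser, tuning or spectrometer means retesting sign and size.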